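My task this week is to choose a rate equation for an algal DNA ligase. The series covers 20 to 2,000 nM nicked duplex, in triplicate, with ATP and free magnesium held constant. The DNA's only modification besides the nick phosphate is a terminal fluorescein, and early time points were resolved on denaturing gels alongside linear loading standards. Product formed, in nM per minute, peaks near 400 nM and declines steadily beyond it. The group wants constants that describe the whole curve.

These numbers arise by stopping each reaction, separating joined strands from unjoined ones, and measuring the bands. Each rate therefore reflects DNA that had already been sealed when the aliquot was taken.

A hump like this would worry me in a live molecular-beacon assay. There, a few hundred nanomolar substrate can delay the brightening and imitate inhibition, so I would fit below that region and ask for an independent readout. But our DNA has no quencher, and a gel is the very readout I would have requested. The rates are also amounts per minute, so I am not looking at the fall in fraction ligated that comes with ordinary saturation.

I'll treat the decline as real and fit the usual substrate-inhibition equation, v = Vmax[S]/(Km + [S] + [S]²/Ki), using every concentration. Then I'll compare its residuals with those of a plain hyperbola and report Vmax, Km and Ki with confidence intervals, since these parameters can trade off against one another. I have no reason to trim the series.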